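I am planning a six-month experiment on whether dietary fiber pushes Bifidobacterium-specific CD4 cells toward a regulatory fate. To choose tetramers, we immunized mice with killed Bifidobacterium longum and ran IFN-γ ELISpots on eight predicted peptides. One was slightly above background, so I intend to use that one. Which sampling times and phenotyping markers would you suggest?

Settle the epitope first, because every time point depends on it. Whole-bacterium priming probably spreads responses thinly, so your seven negatives could hide the useful peptide. Immunize with each peptide separately in adjuvant to expand its cells. On day 12, recall CD4 cells with peptide and, in separate wells, whole killed bacteria to test natural processing. Require both background-subtracted responses to exceed those of adjuvant-only mice. Make tetramers for two passing candidates, and confirm staining in colonized versus sham-treated mice before scheduling the diet experiment.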